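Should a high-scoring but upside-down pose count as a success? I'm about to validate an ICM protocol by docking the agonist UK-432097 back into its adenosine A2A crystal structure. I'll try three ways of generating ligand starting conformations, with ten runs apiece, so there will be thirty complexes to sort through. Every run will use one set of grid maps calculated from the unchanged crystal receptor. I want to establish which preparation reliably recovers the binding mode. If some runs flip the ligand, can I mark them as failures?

Yes, mark them as failures and judge the preparations by agreement with the crystal.

There is a setting where discarding unusual poses costs you. When A2A or β2-adrenergic receptors are refined around a ligand, each complex acquires its own pocket. In ICM screening, some of the pockets with unusual poses then rank binders better than the crystal, and some with faithful poses rank them worse. Someone choosing a screening model from such a set has reason to test a pose filter before using it.

Your thirty complexes all come from one set of maps. They are thirty placements of a ligand in an identical pocket, and your aim is to recover a known binding mode. A flipped result is simply a miss, so ordinary redocking validation applies.

1. Save the crystallographic ligand as your reference. Build the inputs independently of its coordinates, so that no preparation gets a head start.

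2. Keep protonation, stereochemistry, box and search effort identical across the three preparations. UK-432097 is large and flexible, so give it a box that covers the whole site and a generous search.

3. Perform the ten independent runs for each preparation and take the top-scoring pose from each run. Don't fish out the closest pose from farther down, because you won't have that option with a new compound.

4. Compute the heavy-atom root-mean-square deviation from the reference, leaving both ligands where they sit in the receptor and allowing for symmetry-equivalent atoms. The usual success threshold is about 2 Å.

5. Count successes for each preparation. A flipped pose counts against it even if its score is the best of all thirty.

Adopt the preparation that most consistently meets the threshold. If two do equally well, take the faster one and write it into your protocol.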